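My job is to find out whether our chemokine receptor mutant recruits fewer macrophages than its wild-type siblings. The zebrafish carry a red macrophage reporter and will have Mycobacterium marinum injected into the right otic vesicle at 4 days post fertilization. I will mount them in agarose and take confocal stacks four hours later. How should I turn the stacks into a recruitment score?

I have to draw a line somewhere, and the anatomy offers a ready-made one. But an outline that is easy to trace need not enclose the place where moving cells stop. Any that halt short of it get scored as though they never came.

The vesicle wall would serve at 3 days. At 4 days, macrophages enter less readily and build up around the ear, so tracing the wall could give low scores in both genotypes and conceal a real defect.

I will therefore image and count the vesicle plus a surrounding band. There is no validated width, so I need a wild-type pilot, plotting macrophage density against distance from the wall and ending the band where infected and mock-injected curves meet. With that width fixed, I will record interior and band separately, add them, and subtract each genotype's mean mock total from its mean infected total.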